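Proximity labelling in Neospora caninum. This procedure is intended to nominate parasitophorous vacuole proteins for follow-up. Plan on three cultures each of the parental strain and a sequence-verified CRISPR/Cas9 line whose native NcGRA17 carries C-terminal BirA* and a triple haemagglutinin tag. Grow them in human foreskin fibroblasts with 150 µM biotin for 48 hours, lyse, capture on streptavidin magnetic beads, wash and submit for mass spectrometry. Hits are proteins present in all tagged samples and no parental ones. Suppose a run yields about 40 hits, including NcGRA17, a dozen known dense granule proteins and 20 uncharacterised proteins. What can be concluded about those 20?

I'll follow the label from its source. The fusion is made from the native locus, passes through the ER and Golgi into dense granules, and should be secreted into the vacuole. Could the bulky ligase strand it on the way? If most of it were stuck, I'd expect a list dominated by ER chaperones and trafficking proteins. Instead, a dozen of about 40 hits are known dense granule proteins, and such proteins commonly tolerate C-terminal tags. That doesn't prove secretion, but it makes gross mistargeting unlikely.

Next, activated biotin either hydrolyses or attaches to lysines within roughly 10 nm. Over 48 hours, some labelling could happen in transit, and the parental strain cannot subtract that. It could account for a few hits, but to spoil the list it would have to dominate, which the known hits argue against. Fellow granule cargo is mostly headed for the vacuole anyway.

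At lysis and capture, poorly soluble or lysine-poor proteins get left behind, which shortens the list. Naturally biotinylated carboxylases and bead-binding proteins come along, but should also appear in the parental samples and be excluded. Finally, mass spectrometry and the strict presence rule will lose some scarce true neighbours.

I conclude that the 20 are credible candidates for vacuole or dense granule proteins that come near NcGRA17, which is what the procedure set out to deliver. None is yet shown to reside there or bind NcGRA17. I'd prioritise those with signal peptides or transmembrane segments, tag them endogenously and check their location by immunofluorescence.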